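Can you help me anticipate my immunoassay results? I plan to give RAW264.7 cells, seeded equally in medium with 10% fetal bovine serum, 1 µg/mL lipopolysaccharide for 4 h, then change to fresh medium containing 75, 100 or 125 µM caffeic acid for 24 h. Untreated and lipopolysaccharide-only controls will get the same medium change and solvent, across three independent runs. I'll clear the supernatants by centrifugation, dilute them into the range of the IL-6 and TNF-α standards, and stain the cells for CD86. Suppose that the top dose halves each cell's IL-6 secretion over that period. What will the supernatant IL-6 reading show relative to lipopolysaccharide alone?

You would expect the top dose to read about half the lipopolysaccharide-only value, once you correct for dilution. The medium change removes the IL-6 released during the first 4 h, so the supernatant reflects what accumulates during the 24 h of treatment. IL-6 is fairly stable in serum-containing medium, so with equal cell numbers and volumes, half the secretion per cell gives half the concentration. Removing the lipopolysaccharide may lower the absolute yield, but the activated cells will keep secreting, and both groups get the same change.

What could undo this is a loss of cells. If caffeic acid killed or sickened the macrophages, IL-6 would fall for reasons unrelated to inflammatory signalling. For example, having only half as many cells throughout, each secreting at half the rate, would give a quarter of the control reading.

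That would require substantial toxicity, which is unlikely here. Your top dose is about 23 µg/mL, within the range that RAW264.7 cells generally tolerate for a day. Caffeic acid is mostly ionized at culture pH and is much less cytotoxic than its lipophilic phenethyl ester. It can generate some peroxide as it oxidizes in medium, but this happens gradually, and macrophages in 10% serum clear peroxide well. Lipopolysaccharide also slows proliferation in both groups, leaving little room for their numbers to diverge through growth. Even a 10% shortfall in cells over the entire period would only move the reading from 50% to 45%, a difference comparable to ordinary variation between runs.

The straightforward expectation holds. At 125 µM caffeic acid, supernatant IL-6 should be roughly 50% of the lipopolysaccharide-only value in each run, while remaining well above the untreated control, which will probably be near the detection limit.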